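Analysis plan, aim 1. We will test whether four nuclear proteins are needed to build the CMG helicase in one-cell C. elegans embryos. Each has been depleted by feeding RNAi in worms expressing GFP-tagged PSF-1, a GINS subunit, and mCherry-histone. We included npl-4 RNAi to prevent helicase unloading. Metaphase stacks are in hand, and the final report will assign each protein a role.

Calling every GINS-negative metaphase an assembly failure could mislabel activators, whose depletion can also leave little mitotic CMG. We will therefore repeat the depletions without npl-4 RNAi and film the female pronucleus from the end of meiosis II. Either defect prolongs chromosome condensation, making bound GINS visible against the nucleoplasm. Where decondensation lags behind untreated embryos, absent chromosomal GINS will indicate failed assembly, provided licensing and nuclear GINS are normal. Persistent GINS will suggest failed activation, and we will then confirm that CDC-45 is also present.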